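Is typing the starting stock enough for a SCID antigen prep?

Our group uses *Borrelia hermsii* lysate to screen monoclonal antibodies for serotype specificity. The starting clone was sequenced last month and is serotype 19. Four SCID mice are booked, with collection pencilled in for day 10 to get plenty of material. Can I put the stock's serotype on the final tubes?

No. By day 10, expect most cultures to contain both founder and switched variants, visibly so on routine typing. Antibodies select among serotypes, but the gene conversion that creates variants happens without them.

Collect as soon as you have enough material. Day 3 is a sensible first guess, although its limited support comes from immunocompetent animals, so type a short time course in your SCID mice. Check every culture's vmp expression locus against the stock by PCR, digestion and sequencing. Look for double peaks, since a mixture can still return serotype 19 as its best match.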